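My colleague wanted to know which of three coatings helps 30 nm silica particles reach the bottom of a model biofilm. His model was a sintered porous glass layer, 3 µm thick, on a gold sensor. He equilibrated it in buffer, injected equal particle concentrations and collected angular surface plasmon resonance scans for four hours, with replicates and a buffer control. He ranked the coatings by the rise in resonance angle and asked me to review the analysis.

Keep the ranking by angle, calculated as Δθ = θ(t) − θ(t₀), where t₀ is the injection time, with the buffer control's change subtracted. Particles reaching the lowest few hundred nanometres replace buffer in the pores, which raises the local refractive index and therefore the angle.

That reading becomes unreliable in a living biofilm, where the material near the gold can loosen. Loosening can pull the angle down for hours and conceal arriving particles, so the reflectivity at the dip minimum is then the better early indicator. This layer, however, is sintered glass. Its rigid framework cannot loosen as cells and their matrix do, so the competing effect is absent. There is no reason to switch to dip depth, particularly for small silica particles that scatter very little.

The usual analysis can go ahead. He should fit each dip locally, plot the corrected shifts against time, and compare their size and speed. Because the particles share a size, core material and concentration, a larger shift reasonably indicates more material near the base. Coatings that differ by less than the replicate variation should be reported as unresolved.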